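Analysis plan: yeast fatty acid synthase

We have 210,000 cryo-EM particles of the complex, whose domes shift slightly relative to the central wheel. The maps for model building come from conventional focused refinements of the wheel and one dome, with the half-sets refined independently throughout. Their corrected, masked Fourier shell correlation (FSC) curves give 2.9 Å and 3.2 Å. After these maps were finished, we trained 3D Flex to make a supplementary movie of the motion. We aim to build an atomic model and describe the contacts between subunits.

Agreement between half-maps measures signal only as long as their noise is independent. When both halves are reconstructed through one learned deformation model, they may acquire correlated noise, and a tight mask can hide it if it lies mainly in the solvent. Such a map needs its unmasked FSC compared with a conventional control, and a suspect map is used only for mobile regions after low-pass filtering.

Here the deformation model contributes only to the movie. Our building maps were finished beforehand from independently refined halves, so it cannot have affected them. We will therefore follow the standard procedure.

1. We will report resolution where the corrected, masked FSC crosses 0.143, and deposit the half-maps and masks.
2. We will estimate local resolution, then sharpen and filter each map accordingly.
3. We will build and refine each region against its focused map, placing side chains wherever the density supports them.
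4. We will validate the geometry and calculate model-map FSC before describing the contacts.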